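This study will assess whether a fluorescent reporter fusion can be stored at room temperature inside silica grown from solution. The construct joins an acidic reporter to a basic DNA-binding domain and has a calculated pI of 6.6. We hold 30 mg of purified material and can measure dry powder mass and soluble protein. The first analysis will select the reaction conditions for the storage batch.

Conventionally, one would use Tris at pH 7 and weigh the product, but near-neutral fusions may yield none despite a basic domain, and added magnesium can produce solid while leaving most protein uncaptured. Our primary condition will therefore be additive-free 50 mM glycine at pH 7.4, with pH monitored. Nearly full capture is plausible, but support is sparse, so 1 mL reactions will compare it against Tris with and without 20 mM calcium chloride, alongside protein-free blanks. We will advance whichever condition maximises 1 − (protein mass in supernatant and wash)/(input mass).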